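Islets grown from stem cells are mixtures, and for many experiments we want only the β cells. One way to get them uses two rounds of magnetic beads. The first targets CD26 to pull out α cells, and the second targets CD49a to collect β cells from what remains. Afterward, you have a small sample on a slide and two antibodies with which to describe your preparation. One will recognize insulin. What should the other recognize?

Choose somatostatin. The δ cells that make it can end up in the collected fraction when you expected them in the flow-through, and they may amount to around a sixth of your supposed β cells. Choose SLC18A1 or glucagon instead, and they go unrecognized while still contributing to every bulk measurement.

Laboratories disagree about how much this happens, so look in your own cultures. Plate sparsely, add DAPI, and count a few hundred cells. Then report two percentages of that total: insulin alone for estimated β purity, and somatostatin alone for δ carryover.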